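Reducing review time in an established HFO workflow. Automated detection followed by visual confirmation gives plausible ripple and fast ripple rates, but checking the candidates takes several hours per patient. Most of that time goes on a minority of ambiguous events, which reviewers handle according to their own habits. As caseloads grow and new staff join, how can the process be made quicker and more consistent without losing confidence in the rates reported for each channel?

Stop adjudicating every ambiguous event, and review only those that could change a channel's interpretation. Give reviewers about ten seconds to accept, reject or mark each candidate uncertain, then calculate rates with and without the uncertain ones. If the channel's ranking or classification holds, report the range and move on. Otherwise, send those events to a second reader.

Replace personal habits with a one-page rubric and example gallery covering spike ringing, muscle and borderline oscillations. On busy channels, review a random 100 candidates per band and scale the count by the accepted fraction, which is accurate to about ten percentage points.

Before switching, check that this reproduces the leading channels in five to ten completed patients. Those cases can also train new staff, aiming for kappa above 0.7.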